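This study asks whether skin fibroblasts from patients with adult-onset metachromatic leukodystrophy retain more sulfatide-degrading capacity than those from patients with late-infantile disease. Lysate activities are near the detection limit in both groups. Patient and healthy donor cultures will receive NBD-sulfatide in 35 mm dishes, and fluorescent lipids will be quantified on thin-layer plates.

The primary outcome will be labeled product in the chase medium per milligram of cell protein. Cells export most of these products, so cell extracts alone would understate residual activity.

Because albumin delivery may leave weak activity undetectable, the negatively charged substrate will be delivered with a cationic reagent. Each subconfluent dish will receive 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD, in medium lacking phenol red. A 6-hour pulse at 37 °C will precede washing and an 18-hour chase.

The roughly three- to fourfold advantage over albumin is unverified in fibroblasts. A pilot will therefore compare both carriers for viability and cell-associated label, and fix complexing time, serum content and reagent ratio. Microscopy must show perinuclear vesicles, since extracts include surface-bound lipid.

Media will be applied to conditioned C18 columns, washed with 4 mM HCl, and eluted with chloroform/methanol (1:1). Dried eluates will be redissolved and separated in chloroform/methanol/acetic acid (190:9:1). Galactosylceramide and fatty acid will be identified against standards and reported separately, because fatty acid alone does not establish arylsulfatase A activity.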